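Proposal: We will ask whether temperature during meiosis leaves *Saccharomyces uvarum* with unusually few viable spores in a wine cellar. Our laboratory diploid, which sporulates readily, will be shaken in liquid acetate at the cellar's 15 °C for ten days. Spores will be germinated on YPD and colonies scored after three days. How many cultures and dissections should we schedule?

Review: Any schedule assumes that there will be tetrads, and you are relying on one culture method at an unusual temperature. Near the end of an organism's range, the method can determine whether anything happens. For sporulating yeast close to their heat limit, liquid can nearly fail where plates succeed, for reasons unknown.

That problem requires heat, which for this species means about 30 °C. Your cultures will be at 15 °C, where liquid and plates perform comparably, so keep the flasks.

Start three cultures from independent colonies. On day ten, count at least 200 cells twice from each, listing four-spored asci separately. Book the microscope for the following three days and dissect about 24 tetrads, drawn evenly from the cultures, for a first estimate. Report it as viability among complete tetrads.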